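A good sequencing control is easily mistaken for a forecast. Yet with resin cleanup and targeted amplification, a culture-adapted bird virus yields far more viral reads than field isolates, possibly through higher titre, so runs sized on it fall short.

Gene delivery has a similar trap. A vector described as using two receptors may enter human cells efficiently through only one. Doses set on ordinary cells then deliver very little to cells lacking it. Both plans inherit the generosity of their reference case.

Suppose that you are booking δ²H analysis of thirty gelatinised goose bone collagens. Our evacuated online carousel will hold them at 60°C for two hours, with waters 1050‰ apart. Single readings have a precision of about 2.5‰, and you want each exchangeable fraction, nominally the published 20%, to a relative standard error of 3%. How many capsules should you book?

Your generous reference is the mostly offline literature, possibly inflated by re-adsorbed moisture, and your yield is the separation between aliquots. A predicted 210‰, uncertain by 3.5‰, makes one pair per bone look ample, so you would probably underbook.

Plan instead on about 6% exchange, roughly 5–10%, for this online method. The separation becomes about 63‰, and one pair gives nearly 6% relative error. Assuming independent errors, you need four pairs per bone, or 240 capsules plus standards. Because results vary between laboratories, run a few of your own pairs first, and confirm the booking from their measured separation.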